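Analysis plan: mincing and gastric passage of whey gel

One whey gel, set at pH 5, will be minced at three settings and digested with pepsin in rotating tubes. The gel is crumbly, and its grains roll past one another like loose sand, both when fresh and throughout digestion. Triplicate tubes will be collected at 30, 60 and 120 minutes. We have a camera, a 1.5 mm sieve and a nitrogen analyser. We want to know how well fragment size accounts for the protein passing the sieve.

Size will be measured from ordinary diluted, dispersed photographs. Such images mislead when a sticky mince, such as pH 3 whey gel, forms clumps that survive tumbling. The sieve then retains objects that the photograph has taken apart, and the digest must first be imaged undisturbed. Our grains stay loose throughout digestion, so the individual fragment is what reaches the mesh. Dilution will simply reduce overlap and improve the outlines.

1. We will measure the initial gel nitrogen and record the gel mass in each tube. Blanks will contain digestive fluid and enzyme without gel.
2. We will photograph each fresh mince dispersed in fluid, with a scale in view.
3. At each time, separate tubes will be used for imaging and sieving, and their pH will be recorded. A gel set at pH 5 can raise the digest pH and suppress pepsin.
4. The imaging sample will be diluted, spread gently to avoid crushing grains, and photographed promptly. Grains that happen to touch will be separated in the software.
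5. Each fragment's equivalent diameter will be calculated as d = 2√(area/π). We will report the area-weighted median and the share of total area in fragments larger than 1.5 mm.
6. The other tube will be sieved with the same minimal rinse every time. Filtrate and aliquots will be weighed promptly, because evaporation can inflate the result.
7. Passage will be calculated as 100 × blank-corrected filtrate nitrogen / initial gel nitrogen.
8. We will plot passage against the oversized area share for each setting and time, showing all replicates. Free amino groups will be measured to follow hydrolysis.

We expect passage to fall as the oversized share rises. The match need not be exact, because projected area is not mass and dissolved protein also enters the filtrate.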